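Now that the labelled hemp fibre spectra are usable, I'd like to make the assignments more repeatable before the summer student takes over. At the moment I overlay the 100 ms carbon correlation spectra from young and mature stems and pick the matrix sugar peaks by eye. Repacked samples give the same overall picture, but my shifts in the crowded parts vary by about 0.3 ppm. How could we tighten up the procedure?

I'd replace picking by eye with a shared reference peak list and a fixed processing script. A 0.3 ppm spread is unsurprising for overlapping matrix peaks that may be 1 ppm wide, but some of it is probably avoidable.

First, compare a few sharp cellulose peaks across your existing repacks. If they move with the matrix peaks, the cause is referencing or field drift. Reference to adamantane each session (38.48 ppm for the downfield peak on the TMS scale), then align each spectrum on the same resolved cellulose cross peak. If only crowded peaks move, overlap and picking are the likeliest causes. If resolved matrix peaks also move or change width, standardise water content, temperature and spinning speed.

Process everything with the same window function, zero filling and baseline correction, and set contours relative to the same cellulose peak. In CcpNmr or POKY, build the list from your best spectrum and copy it onto the others. Take each shift from its best resolved cross peak, usually along the anomeric row, and check the 1D slice. Require at least two consistent cross peaks per assignment, starting with a tolerance of 0.3 ppm, and mark anything that fits two sugars as ambiguous.

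At 100 ms you see transfer across whole sugar rings, which adds to the crowding. One refocused INADEQUATE per stem age would anchor the list through bonded carbons, or a 10 to 20 ms mixing spectrum is a simpler alternative that favours direct neighbours. Where peaks still overlap, integrate fixed boxes and report them as combined signals.

For the handover, give the student an annotated spectrum and a page of rules, then each pick the same three spectra independently with the names hidden. Agreement within about 0.1 to 0.2 ppm on resolved peaks is a reasonable target. Only interpret differences between young and mature stems that clearly exceed both that disagreement and the repacking scatter.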